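Dear student,

The job of ICA-AROMA is to clean the effects of head movement out of brain scans. It starts from a random guess, so reruns remove different components, sometimes changing which cleaning procedure ranks best. Resampling the participants from one run conceals this, since every resample inherits the same guess.

Chemists have a related difficulty when they classify rings in excited molecules by their calculated magnetic response. For reasons not yet established, two accepted methods can put a borderline ring in opposite classes. In each case, you learn how fragile the verdict is only by stepping outside the original calculation. That brings me to your proposal.

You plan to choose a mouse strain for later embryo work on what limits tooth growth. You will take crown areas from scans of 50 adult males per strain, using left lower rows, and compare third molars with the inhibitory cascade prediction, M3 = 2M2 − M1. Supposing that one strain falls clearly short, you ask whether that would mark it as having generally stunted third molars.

All your evidence would pass through one metric, and error bars built on one metric omit whatever depends on selecting it. Area is your single run, or your single chemical method. A shortfall could come entirely from widths, with a broad second molar raising the prediction and a narrow third missing it. You might spend a year seeking a general brake on growth to explain a difference in shape.

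Third molars that are too small by area can be too large by length, though we know this from just one rodent species. The imager can average over runs, and the chemist can turn to a fuller calculation. You have two distinct traits, with no established reason to prefer either.

So extract length and width too. For length and area in turn, calculate D = (M3 − 2M2 + M1)/M1 in the same mice, with a 95% interval for each strain's mean. Give both directions. Call the teeth undersized only if both intervals are negative, and otherwise inspect the width ratios before choosing your strain.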